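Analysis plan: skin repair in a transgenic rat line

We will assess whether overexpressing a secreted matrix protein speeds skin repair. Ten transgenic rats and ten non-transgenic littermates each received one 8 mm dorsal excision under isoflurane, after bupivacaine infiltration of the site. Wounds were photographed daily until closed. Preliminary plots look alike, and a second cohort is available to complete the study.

The natural first move would be to repeat the protocol and pool the cohorts. We will not do this, because bupivacaine can slow closure for days and remove the faster genotype's advantage, even when closure day is unchanged. Extra rats would leave that bias intact.

The second cohort will instead follow this plan:

1. Rats of each genotype will be randomised concurrently to bupivacaine or saline. All will receive the same veterinarian-approved systemic analgesia, which may itself influence repair.
2. Areas will be divided by their day 0 values to give f(t). Each rat's score will be the sum of [f(t) + f(t+1)]/2 for t = 0 to 4.
3. We will estimate (transgenic − control) under saline minus (transgenic − control) under bupivacaine, with a confidence interval. First-cohort variance will guide group sizes.

Evidence for masking comes from limited mouse work, and laboratories' findings vary. We will therefore check whether the drug slows the faster rats and narrows the gap. Until then, we will report the protein's contribution as unresolved under local bupivacaine.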